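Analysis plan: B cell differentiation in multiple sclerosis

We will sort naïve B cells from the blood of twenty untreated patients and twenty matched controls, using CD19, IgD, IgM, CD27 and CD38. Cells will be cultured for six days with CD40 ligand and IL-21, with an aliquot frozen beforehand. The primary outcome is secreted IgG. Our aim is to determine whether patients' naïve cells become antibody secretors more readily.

A hasty comparison could credit naïve cells with antibody made by memory cells sorted alongside them. Such carryover can vary with disease and survives reanalysis with the sorting panel. Its extent is unsettled across laboratories: computational CITE-seq gates may contain almost one-third memory, yet fluorescence sorts seem far purer, for unknown reasons. We will therefore measure it.

1. As the essential control, we will sequence receptors from every preculture aliquot, recording isotype and mutations per sequence.
2. Each donor's contamination estimate will be switched or substantially mutated unique sequences divided by all unique sequences. One or two mutations alone will not qualify.
3. If groups differ, we will report the IgG comparison with and without this covariate. An effect that disappears will not be called intrinsic without single-cell confirmation.
4. Only demonstrated contamination will prompt a yield pilot, in both groups, of CD20-low/mid, CD24-low/mid, CD21-mid gating. This discards many cells and has only computational support, none from autoimmunity. Steps 1–3 will still apply, because disease confounding can persist.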